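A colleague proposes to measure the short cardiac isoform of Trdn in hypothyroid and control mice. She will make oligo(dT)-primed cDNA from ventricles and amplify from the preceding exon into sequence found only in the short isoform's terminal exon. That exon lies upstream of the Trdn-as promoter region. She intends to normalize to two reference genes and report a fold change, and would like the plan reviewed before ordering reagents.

The reverse primer sits in the short isoform's own terminal sequence, upstream of the internal antisense promoter, and that placement settles the question of specificity.

Mouse heart does make an additional sense RNA at this locus. It begins beside that promoter and splices onto the long isoform's 3′ exons, so primers in those exons cannot tell it from the long mRNA. Someone measuring the long form would need to inspect stranded reads, check the protein and try a pair bridging the promoter. Her target, however, ends before the additional RNA begins. That RNA lacks both of her primer sites and cannot add to her signal, however it responds to thyroid status.

Polymerase pausing around exons 8–9 might matter to someone using common upstream exons as a stand-in for full-length RNA. Her product requires splicing into the short form's own ending, which is exactly what she wants to count.

The ordinary procedure is therefore enough.

1. Check both primers against the transcript annotation and the genome for unintended matches.
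2. Extract RNA from the same ventricular region in every animal, assess its integrity and treat it with DNase.
3. Reverse-transcribe equal amounts, including controls without enzyme.
4. Confirm one product of the expected size, and measure target and reference efficiencies on a dilution series.
5. Verify that both reference genes are stable in hypothyroid hearts.
6. Run both groups together, with no-template controls.
7. For each mouse, subtract the mean reference Cq from the target Cq to obtain ΔCq. Subtract the control group's mean ΔCq to obtain ΔΔCq. If efficiencies are close to 100%, the fold change is 2^(−ΔΔCq).
8. Compare groups using the ΔCq values, treating each animal as one replicate.

She should order the primers as designed and report the result as short Trdn mRNA.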